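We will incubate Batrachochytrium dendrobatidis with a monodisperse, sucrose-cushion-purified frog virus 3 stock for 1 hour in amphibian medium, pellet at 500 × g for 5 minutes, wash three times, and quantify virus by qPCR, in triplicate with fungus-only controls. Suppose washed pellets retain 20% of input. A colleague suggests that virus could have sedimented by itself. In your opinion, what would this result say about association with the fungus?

I want to follow the virus from the stock to the final pellet and see whether a fifth could arrive without the fungus. Frog virus 3 particles are roughly 150 to 200 nm across, with a sedimentation coefficient of a few thousand Svedbergs. At 500 × g for five minutes, I estimate they move about half a millimetre. In a liquid column of a centimetre or two, that deposits a few percent at most, and each resuspension leaves most of that behind in the next supernatant. Large clumps would pellet, but the stock is monodisperse, and an hour in an ordinary culture medium is unlikely to turn a fifth of it into micron-sized aggregates.

Next I consider liquid trapped around the pellet. Even if 5% carried over at each step, the first spin and three washes would leave less than 0.001% of input.

Virus could also stick to the tube and be recovered if I extracted DNA there, which the fungus-only controls wouldn't reveal. But 20% would have to adsorb, withstand three washes and then enter the extract. That seems unlikely, particularly if the medium contains serum. Moving the last resuspension to a fresh tube and including a virus-only tube would cheaply document this background.

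With negative fungus-only controls, I would read the result as real, wash-resistant association of about 20% of the input viral genomes with the fungus. Independent sedimentation is far too small to explain it. The qPCR doesn't tell me whether the association is specific, whether the virus is inside the cells, or whether it remains infectious.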